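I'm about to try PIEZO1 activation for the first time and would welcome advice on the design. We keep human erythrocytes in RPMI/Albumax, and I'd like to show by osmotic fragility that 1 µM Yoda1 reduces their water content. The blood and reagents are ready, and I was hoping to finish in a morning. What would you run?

Allow two days. Your medium delays detectable water loss until around 6 hours, so a morning's experiment would probably look negative. Take treated and same-donor vehicle samples after 30 minutes and after 3, 6 and 24 hours. Expect the first two pairs to overlap, then look for treated curves moving toward lower tonicity. Also dose some cells in saline with 2 mM calcium, where a shift within half an hour confirms that the drug works. The timing has had little independent checking, so use your first run to verify it.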